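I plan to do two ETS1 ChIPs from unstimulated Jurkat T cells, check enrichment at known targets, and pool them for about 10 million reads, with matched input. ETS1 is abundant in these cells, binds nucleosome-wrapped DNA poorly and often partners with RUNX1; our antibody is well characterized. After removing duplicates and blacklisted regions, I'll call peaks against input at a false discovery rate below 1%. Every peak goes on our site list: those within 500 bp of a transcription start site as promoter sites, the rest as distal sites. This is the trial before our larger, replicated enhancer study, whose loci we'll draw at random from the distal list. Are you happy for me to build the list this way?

I need this list to support random draws, so what matters is whether a typical distal peak is real. An abundant factor, a good antibody and 10 million reads should recover strong sites. Missing weak ones limits coverage, which is tolerable in a trial. Known targets will show that the ChIP worked, but say little about the weakest calls.

Does the 1% threshold cover those? If a quarter of peaks were distal and every false call landed there, that would still be only about 4%. But this assumes the background model is right. Input, deduplication and blacklisting handle much of the copy number, amplification and mapping bias. They don't capture stray enrichment arising during immunoprecipitation, and pooling hides whether a peak appeared in both ChIPs. The real error rate could be well above the nominal one.

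Where would those errors fall? Windows of 1 kb around start sites cover only a percent or two of the genome, and I expect many strong ETS1 sites there. The distal class takes everything else, so it inherits nearly all scattered artifacts. A convincing overall list could therefore conceal a much poorer distal one.

The biology gives me an independent test. Since ETS1 binds nucleosomal DNA poorly, real sites should mostly lie in open chromatin, and a distal peak in closed chromatin is suspect. Could RUNX1 explain such peaks? It can help ETS1 bind weak motifs, but I'd expect a jointly occupied element to be accessible too. That partnership mainly argues against filtering on a strong ETS motif. Open chromatin can itself yield nonspecific ChIP signal, so accessibility would support a call without proving it.

Would later replication sort this out? It would expose false sites only after the loci had been chosen and the effort spent, because random sampling carries the list's error rate straight into the study.

So I wouldn't accept every peak. I'd keep the ChIPs and peak calling, but restrict the distal sampling list to peaks overlapping DNase or ATAC accessibility in unstimulated Jurkat cells, using existing data if suitable. Before drawing the study loci, I'd test a random dozen or so retained peaks by qPCR in a fresh ChIP, against IgG and open regions without peaks.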